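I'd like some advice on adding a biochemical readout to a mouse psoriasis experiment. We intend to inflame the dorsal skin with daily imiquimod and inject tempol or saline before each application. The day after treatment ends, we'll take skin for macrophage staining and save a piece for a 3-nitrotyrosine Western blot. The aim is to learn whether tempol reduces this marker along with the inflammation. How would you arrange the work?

Sharing one next-day harvest among all the assays is customary, but it can miss tempol's entire effect on this blot. In imiquimod-inflamed mouse skin, the signal drops within 30 minutes of injection and climbs back to diseased levels by 24 hours. Daily treatment still reduces macrophage influx and discomfort behaviors, so your staining could improve while your blot looks unchanged.

Assign animals for collection about 30 minutes after a dose. Give diseased controls saline on an identical schedule, with the same time elapsed since cream application. Offset the injections so that dissection delays don't lengthen anyone's interval, and snap-freeze the skin as it comes off. Run both groups beside healthy skin, and normalize each whole lane to GAPDH. If you also care about duration, keep a tempol group and a saline group for 24 hours.

This timing is known for young male C57BL/6J mice receiving 200 mg/kg intraperitoneally over a four-day course, so try other intervals if a different regimen shows no decrease. Make the 30-minute comparison your primary blot endpoint.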